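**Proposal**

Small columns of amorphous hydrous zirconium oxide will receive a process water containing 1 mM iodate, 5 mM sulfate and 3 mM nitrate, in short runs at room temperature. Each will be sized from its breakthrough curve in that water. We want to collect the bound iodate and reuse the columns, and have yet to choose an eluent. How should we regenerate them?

**Review**

Sulfate will reduce capacity, but sizing the beds in the actual water already allows for that.

Any plan to reuse a sorbent depends on binding being reversible, and heavy loading without competitors can undermine this. With concentrated pure iodate, this oxide keeps 12–20% through an alkaline wash. That is no permanent quota, either per gram or as a percentage. It largely disappears at around 1 mM iodate with 0.1–10 mM sulfate, plausibly because sulfate competes for those sites. Our water falls within that range, so ordinary alkali should serve.

Rinse briefly and pass 0.1 M NaOH until iodate release is negligible, collecting the eluate. Rinse again, then pass 0.1 M HCl until the outlet pH matches the inlet, which restores uptake. Plan on nearly complete recovery in routine use, though the first cycle may return somewhat less.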